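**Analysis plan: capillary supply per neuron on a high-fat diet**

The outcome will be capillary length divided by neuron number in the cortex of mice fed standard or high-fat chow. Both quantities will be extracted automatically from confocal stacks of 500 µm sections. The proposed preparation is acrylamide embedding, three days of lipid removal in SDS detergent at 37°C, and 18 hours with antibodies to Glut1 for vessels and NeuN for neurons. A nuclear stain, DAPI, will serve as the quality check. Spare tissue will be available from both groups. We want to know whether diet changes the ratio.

The ratio requires both labels to be detectable throughout the measured volume. In mouse cortex prepared as proposed, both antibodies reach less deeply after three days of clearing than after two. Missed vessels and missed neurons need not cancel, and DAPI, which looks unchanged, would give no warning.

**Preparation.** We will fix in 4% paraformaldehyde for 48 hours at 4°C and embed in 4% acrylamide without paraformaldehyde. Clearing will provisionally last two days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. Sections will be washed for a day in phosphate-buffered saline with 0.2% Triton X-100, then heated in it for one hour at 50°C. Study sections will be stained for three days at room temperature with 5 µg/mL fluorophore-conjugated antibodies.

**Pilot.** The clearing effect is not consistent across laboratories, so we will first clear matched spares from each diet for one, two and three days. After equal washes and an 18-hour stain, we will image their full thickness at identical settings. For each label, we will compare background-subtracted brightness and the depth at which it reaches half its maximum. Depth alone can flatter an antibody that binds weakly.

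**Decision.** Three days will stand if it is no worse. Otherwise, both groups will receive the best shorter time that permits imaging the center. Should transparency demand longer clearing, we will try a longer stain on a spare, adopting it if the center labels well and cutting thinner sections if it does not.

A coauthor asks, "Does anybody know why more clearing would make the staining worse?"

That remains an open question. Damaged binding sites and slower antibody delivery are both possible. The pilot measures the labeling we need under either explanation, so we will fix the clearing time from it before calculating any ratios.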